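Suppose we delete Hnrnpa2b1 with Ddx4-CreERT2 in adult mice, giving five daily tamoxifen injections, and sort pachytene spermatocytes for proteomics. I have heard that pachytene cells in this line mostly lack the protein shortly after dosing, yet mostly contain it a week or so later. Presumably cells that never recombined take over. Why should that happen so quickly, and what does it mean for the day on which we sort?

A harvest contains only survivors, so deficient yield equals surviving cells times the fraction depleted. Two days after dosing, both terms are high. Apoptosis then removes deficient cells, leaving almost no late pachytene by day 6, when most remaining pachytene cells are protein-positive. Your escapers plausibly dominate as deficient precursors stall in zygotene, though recombined cells with lingering protein would stain identically. Yield therefore peaks early. Another gene or driver would need stage-specific counts and staining on days 0, 2, 4 and 6. For yours, sort on day 2 and confirm depletion.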